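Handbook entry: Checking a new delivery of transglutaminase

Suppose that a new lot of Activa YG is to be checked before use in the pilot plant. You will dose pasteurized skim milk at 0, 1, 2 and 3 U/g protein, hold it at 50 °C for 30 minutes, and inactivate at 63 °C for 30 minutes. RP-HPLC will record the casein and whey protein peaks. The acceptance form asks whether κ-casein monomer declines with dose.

1. Identify the protein being reported. In milk treated this way, whey peaks can grow while whey monomer bands fade, so a claim of whey preservation needs a non-reducing gel. This form concerns only κ-casein, and casein peaks and bands decline together.
2. Prepare and inject all four samples identically, so that their areas are comparable.
3. Divide each κ-casein area by the zero-dose area, because that control shares the same heating.
4. Record a falling ratio as κ-casein monomer loss, and complete the form from the HPLC results.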